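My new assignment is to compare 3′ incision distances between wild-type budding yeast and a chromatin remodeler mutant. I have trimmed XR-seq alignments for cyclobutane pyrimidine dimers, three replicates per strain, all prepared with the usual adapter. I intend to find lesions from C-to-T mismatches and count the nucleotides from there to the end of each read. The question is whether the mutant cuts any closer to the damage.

My measurement depends on the last aligned base really bordering a cut. Can I assume that? Short reads in human dimer libraries are very often followed by genomic bases matching the start of the 3′ adapter, and yeast has a weaker version of that pattern. Mispriming followed by trimming is the probable source. A read shortened that way would keep its 5′ end, align nicely and give me too small a distance.

A minimum length is tempting, but even in human data the suspect reads overlap real products in size. I also shouldn't add three bases back, because a match can occur by chance and doesn't tell me any one read's true end.

So I need the reference triplet immediately after each 3′ end, read along the alignment's own strand. Wherever it equals the adapter's first three bases, that read goes, long or short. Any background sites get identical treatment. This won't catch everything, so I'll be wary of lingering motifs that resemble the adapter. I'll run the exclusion on all six libraries and then compare the strains.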